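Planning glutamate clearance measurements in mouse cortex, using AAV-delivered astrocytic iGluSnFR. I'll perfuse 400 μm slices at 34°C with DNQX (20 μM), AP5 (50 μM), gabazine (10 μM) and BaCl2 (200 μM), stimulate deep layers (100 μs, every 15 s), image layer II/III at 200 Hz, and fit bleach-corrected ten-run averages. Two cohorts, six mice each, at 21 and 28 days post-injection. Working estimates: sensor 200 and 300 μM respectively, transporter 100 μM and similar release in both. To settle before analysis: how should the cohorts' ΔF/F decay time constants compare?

With similar release and transporter levels, the obvious expectation is equal decay constants, since ΔF/F normalizes for expression. However, iGluSnFR also binds glutamate. That would be negligible if sensor were scarce, but here it outnumbers transporters two- or threefold. Glutamate leaving one sensor will often bind another before being taken up, which delays clearance itself. Normalization cannot remove this. If buffering dominates, the decay constant scales roughly with sensor concentration, giving up to about a 1.5-fold difference, which should be resolvable at 200 Hz for decays lasting tens of milliseconds. Analyse the cohorts separately and match expression for biological comparisons. Expect slower decay at 28 days, even with identical transporter function.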